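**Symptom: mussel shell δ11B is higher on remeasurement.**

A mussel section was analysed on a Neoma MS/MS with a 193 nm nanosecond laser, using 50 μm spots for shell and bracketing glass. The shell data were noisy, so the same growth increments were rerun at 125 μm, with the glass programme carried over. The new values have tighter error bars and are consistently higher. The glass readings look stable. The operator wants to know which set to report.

Reporting the tighter set would probably overstate the shell's δ11B. The rerun used over six times the beam area on the shell as on the glass, and on this equipment such an excess tends to shift carbonate upwards. Stable glass readings cannot reveal the error. Nor does the upward direction clear the beam of suspicion, since the fall familiar from older spectrometers and plasma-loading theory is a poor guide here.

**Remedy**

1. Reanalyse with shell and glass diameters no more than 10 μm apart, and with the same fluence, repetition rate and mode. This is the essential repair. Do not scale the diameters to equalise ablated mass, even for fast-ablating pellets.
2. Select that common size on the increment poorest in boron. Aim for about 40 mV of 11B on 10^11 Ω amplifiers, which takes roughly 10 μg/g boron and normally delivers precision better than 1‰. Prefer 50–80 μm at 4.5 J/cm² and 12 Hz. Staying at 125 μm requires glass at 125 μm and a fresh accuracy check.
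3. Clean the skimmer cone between sessions, as build-up can also shift results.

**Confirmation**

1. Choose a session steady enough to distinguish shifts under 1‰. Hold glass at 50 μm and run a homogeneous carbonate in triplicate at 35, 50, 90 and 125 μm.
2. Compute bias(d) = δ11B(d) − δ11B(50 μm) and graph it against (d/50)². Little change below one, followed by an increase above one, supports the diagnosis.
3. Repeat using transects to check whether crater deepening contributes.
4. At the final settings, measure secondary standards covering the shell's textures and B/Ca ratios. Their departures from accepted values must be within combined uncertainty and must not track signal or B/Ca.

**Limits**

This behaviour is known from very few carbonates on a single instrument, and its steepness depends on material and mode. A borrowed correction cannot rescue the 125 μm data. Establish sign and size again after changing laser or tuning, or on another spectrometer, particularly one lacking a pre-cell mass filter.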